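A biologist sequencing a DNA clone naturally assumes that it holds one insert. It may hold two unrelated inserts, separated by two copies of the carrier DNA. Short-read assembly collapses those identical copies, concealing the arrangement until longer reads resolve it.

What a method cannot tell apart, it tends to count once.

**Exercise.**

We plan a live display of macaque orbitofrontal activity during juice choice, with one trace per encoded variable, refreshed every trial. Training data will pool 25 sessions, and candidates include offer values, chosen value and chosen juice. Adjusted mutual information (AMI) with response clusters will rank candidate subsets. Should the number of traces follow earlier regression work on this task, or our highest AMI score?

**Solution.** Follow the earlier work. Correlated value variables resemble the carrier copies, although they are merely similar. Their clusters, blurred by preferences that vary between sessions, probably merge. The top score would tend to give about two traces where four are warranted, leaving real signals off the screen.

There is no longer read to order here, so take the count from independent evidence. Because the AMI maximum is conservative, fix the number of traces first, and let AMI choose among subsets of that size. Cross-check by regression on the new data, admitting variables while each explains at least another 5% of responses.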